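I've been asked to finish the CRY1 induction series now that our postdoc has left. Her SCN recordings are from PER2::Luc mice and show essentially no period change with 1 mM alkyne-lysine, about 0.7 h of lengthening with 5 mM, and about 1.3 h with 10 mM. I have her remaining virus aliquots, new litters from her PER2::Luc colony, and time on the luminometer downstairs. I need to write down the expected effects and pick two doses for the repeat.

Can I borrow her numbers? I would raise them if I were moving to pCry1-Luc, where PER2 is native and extra CRY1 seems to slow the clock more, even at doses that look inactive in the fusion line. But my litters carry the same PER2 fusion as hers, and changing luminometers alters no clock protein.

I'll use her estimates as they stand. I'll run vehicle, 5 mM and 10 mM, expect about 0.7 h and 1.3 h, and calculate group sizes from her variability and the smaller effect.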